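Dividing by generations is meant to make gene-knockdown screens of different lengths comparable. It presumes that log changes in strain abundance grow proportionally. When they don't, possibly because counts hit a floor, the mismatch appears as false biological differences.

Brain perfusion imaging presumes that cerebrospinal fluid contributes nothing. Its real signal then raises the blood flow estimated for adjacent tissue. Each analysis turns an untested premise into an apparent finding.

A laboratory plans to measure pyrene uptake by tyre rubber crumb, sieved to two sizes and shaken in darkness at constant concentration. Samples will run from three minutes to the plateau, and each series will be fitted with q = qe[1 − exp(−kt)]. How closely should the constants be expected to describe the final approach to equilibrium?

The single exponential is a prescribed time course, like proportional change, and it sets any early burst to nothing, like the fluid signal. If rubber absorbs rapidly while internal gradients form, k will come out high, predicting equilibrium too soon. For irregular, filled rubber, this is a suspicion to test.

In plastic particles, fitting through zero can inflate k up to about tenfold and reverse comparisons without an obviously poor fit. Refit both sizes with q = qe − (qe − q0)exp(−kt), omitting (0,0). A substantial q0 and lower k would support the suspicion, and call for an explicit transient model suited to the crumb's geometry. If q0 is negligible and k unchanged, keep the original.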